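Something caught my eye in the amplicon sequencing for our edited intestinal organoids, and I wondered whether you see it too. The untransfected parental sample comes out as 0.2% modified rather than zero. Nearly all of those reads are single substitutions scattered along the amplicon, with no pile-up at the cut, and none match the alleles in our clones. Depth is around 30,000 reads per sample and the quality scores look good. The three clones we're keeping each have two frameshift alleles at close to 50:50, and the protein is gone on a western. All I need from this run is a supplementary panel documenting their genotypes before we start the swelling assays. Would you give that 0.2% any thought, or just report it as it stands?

I'd report it as it stands. Scattered single substitutions at 0.2% are ordinary PCR and sequencing background. That's about 60 reads out of 30,000, and good quality scores don't exclude it, because an error made during PCR is sequenced as confidently as a correct base. Real editing would cluster at the cut, mostly as indels, and contamination from your clones would reproduce their alleles. You see neither.

For the panel, show the parental reference with each clone's two alleles aligned beneath it, marking the guide, PAM and cut site, and give the indel sizes, read percentages and total reads. The legend could say, "The parental sample contained 0.2% modified reads, predominantly scattered substitutions consistent with PCR and sequencing error." Put the software version and analysis settings in the methods, keeping them the same for all samples.

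Two frameshift alleles at about 50:50, together with loss of the protein, document these knockouts well. There's nothing to rerun, so go ahead with the swelling assays.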